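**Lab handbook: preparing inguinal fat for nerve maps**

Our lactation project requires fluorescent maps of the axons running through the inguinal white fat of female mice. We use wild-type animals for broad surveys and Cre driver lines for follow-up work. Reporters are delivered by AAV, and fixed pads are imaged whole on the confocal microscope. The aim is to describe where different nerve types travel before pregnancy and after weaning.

1. **Choose EF1α to drive the reporter.** This decision matters most. With systemic AAV9, hSyn1 gives a clean background but can miss axons containing tyrosine hydroxylase (TH) or CGRP. Native synapsin in these nerves does not guarantee that the promoter fragment will work, and anti-GFP staining does not repair the loss. CAG covers both classes but produces more adipocyte fluorescence than EF1α.

2. **Give wild-type mice 1e12 vector genomes of AAV9 retro-orbitally, and wait four weeks.** This allows the reporter to accumulate in axons. Inject controls with saline to reveal autofluorescence.

3. **Substitute capsids with care.** PHP.S and AAVrg also reach both classes, and PHP.S labels dorsal root ganglia better. Given systemically, AAV1 and AAV5 barely label these nerves, MaCPNS1 marks only large bundles, and MaCPNS2 misses TH fibres.

4. **Use Cre when expression must be restricted.** Keep the ubiquitous promoter in a Cre-dependent construct, using Nav1.8-Cre mice for sensory fibres, for example. About 3e11 vector genomes of PHP.S injected into the pad limits spread, but budget for only around 30% of the targeted axonal area. Include Cre-negative animals and examine adipocytes for leak.

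5. **Co-stain whole mounts for the reporter, TH and CGRP.** The antibodies distinguish axon classes where the promoter cannot. Measure segments away from labelled cells. Do not call every TH fibre sympathetic, since some sensory neurons also express it.

6. **Run a pilot before the main experiment.** Findings are inconsistent across laboratories, and these preferences rest on limited qualitative evidence. For each class, divide reporter-positive stained length by total stained length in bundles, around vessels and in the parenchyma. Rank vectors by coverage and then by background. Change the promoter or capsid if a class is missing.

7. **Limit your claims.** Equal labelling between sexes and the accuracy of fine morphological measurements are not established. Recheck coverage for any new tissue or route.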